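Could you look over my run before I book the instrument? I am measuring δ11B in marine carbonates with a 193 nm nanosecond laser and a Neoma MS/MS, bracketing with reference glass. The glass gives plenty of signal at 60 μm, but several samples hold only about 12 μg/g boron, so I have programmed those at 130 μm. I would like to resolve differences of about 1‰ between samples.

Change the spot sizes so that glass and carbonate share one diameter. On this setup, a sample beam wider than the glass beam tends to raise δ11B, although plasma-loading models and experience with older instruments predict a fall. Your boron-poor samples could look heavier simply because of their spots.

1. Find the diameter at which your weakest sample gives about 40 mV of 11B on 10^11 Ω amplifiers, typically enough for precision better than 1‰. Try 50–80 μm at 4.5 J/cm² and 12 Hz first.
2. Use that diameter throughout, within 10 μm, with identical fluence, repetition rate and ablation mode. Keep it even for samples that ablate faster than glass.
3. If you really need 130 μm, widen the glass beam too and recheck accuracy.
4. Run secondary standards covering your textures and B/Ca ratios. Measured minus accepted δ11B should lie within combined uncertainty, with no trend against signal or B/Ca.

Evidence for the rise is limited, and its slope varies with material, so do not plan on subtracting it afterwards.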